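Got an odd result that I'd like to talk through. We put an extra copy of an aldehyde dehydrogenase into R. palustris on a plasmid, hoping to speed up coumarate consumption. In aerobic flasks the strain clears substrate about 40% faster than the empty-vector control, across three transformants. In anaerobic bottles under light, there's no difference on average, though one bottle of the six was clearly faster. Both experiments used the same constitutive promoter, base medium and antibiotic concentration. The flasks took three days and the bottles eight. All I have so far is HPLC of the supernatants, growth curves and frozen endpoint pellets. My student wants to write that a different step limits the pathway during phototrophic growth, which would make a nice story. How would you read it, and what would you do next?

I'd believe the aerobic result, but the bottles don't yet show that a different step is limiting. You first need to know that the extra enzyme was present and active in them.

My leading suspicion is that it wasn't. Constitutive promoters can behave differently during phototrophic growth, and eight days under light gives more opportunity for antibiotic decay and plasmid loss, especially with tetracycline or ampicillin. Kanamycin acts slowly on strain CGA009 and, with some origins and inserts, cultures grow even though most cells apparently lack the plasmid. Next is light limitation: if photons set the growth rate, no catabolic enzyme will help, and the fast bottle may simply have been nearest the lamp. A little leaked oxygen could also explain that bottle, so check its position, stopper and pigmentation without building on it. Your student's idea comes third, and is plausible, since anaerobic ring degradation uses the quite different benzoyl-CoA route.

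Start with the pellets. Compare dehydrogenase activity in extracts from both conditions against their empty-vector controls, following NAD(P)H formation at 340 nm with 4-hydroxybenzaldehyde and a no-substrate blank. Measure plasmid relative to chromosome by qPCR too, keeping the fast bottle separate. Less than one copy per chromosome calls for better selection or chromosomal integration, while plasmid without activity points to expression, so try another promoter. For selection in CGA009, switch to a gentamicin marker, using 300 µg/mL, before raising the dose. It may not maintain plasmids better phototrophically, so recheck copy number with your exact construct, and confirm that wild type stops growing promptly in your bottles and doesn't recover on drug-free plates. Endpoint pellets can understate earlier activity, so confirm a negative in growing cells.

Meanwhile, calculate consumption per unit biomass and revisit the chromatograms. Aldehyde accumulating in aerobic controls but not anaerobic ones would suggest that this step only limits in air. A buildup of 4-hydroxybenzoate in the bottles would point downstream.

Then repeat with the three transformants at two light intensities, rotating positions, sampling during active consumption and plating with and without antibiotic. If brighter light speeds up both strains, light was limiting. If activity is elevated and neither it nor light changes the rate, your student has a good case. For now, I'd write that the construct accelerated aerobic coumarate consumption, with no detectable effect under the phototrophic conditions tested.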